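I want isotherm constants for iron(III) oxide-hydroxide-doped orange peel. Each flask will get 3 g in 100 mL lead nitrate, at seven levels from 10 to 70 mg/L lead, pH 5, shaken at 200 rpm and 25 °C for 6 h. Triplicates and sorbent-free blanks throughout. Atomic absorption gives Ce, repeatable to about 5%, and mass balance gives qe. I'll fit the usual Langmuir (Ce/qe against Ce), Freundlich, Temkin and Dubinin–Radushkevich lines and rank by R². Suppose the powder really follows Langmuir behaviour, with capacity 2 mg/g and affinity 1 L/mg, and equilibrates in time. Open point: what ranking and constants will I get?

Let's follow a lead ion into the flask. It meets 30 g/L of powder, offering sites for 60 mg of lead per litre. At the lowest starting concentration most sites stay empty, while at the highest the ions outnumber them. At pH 5 our ion remains mainly dissolved Pb²⁺ until it binds, so hydroxide precipitation is unlikely, and the blanks check for losses to the walls. If we separate the powder promptly, before acidifying, we preserve the equilibrium it has reached.

Could this much powder strip the solution so thoroughly that we never see the curve? We solve C0 = Ce + 60Ce/(1 + Ce), assuming evenly spaced levels, and get Ce values of about 0.20, 0.48, 0.94, 1.8, 3.5, 7.3 and 14 mg/L. The corresponding qe values run from 0.33 to 1.87 mg/g. We therefore cover 16% to 93% of saturation, capturing both the bend and the approach to the plateau. Our lowest Ce is near the lower working range of flame absorption, but we have about 5% repeatability, and that moves qe by only around 1% at worst.

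We should also ask whether plotting Ce/qe against Ce flatters Langmuir, since Ce appears on both axes. It does, so a high R² alone would be weak evidence for an unknown sorbent. Here, though, Langmuir is true, and the other lines have systematic curvature that our noise is unlikely to hide.

We should get Langmuir first, with R² around 0.999, capacity close to 2 mg/g and affinity within roughly 10% of 1 L/mg. By rough calculation, Temkin comes second at 0.98, with slope 0.38 mg/g and binding constant 13 L/mg. Dubinin–Radushkevich follows at 0.93, with apparent capacity 1.5 mg/g, and Freundlich comes last at 0.90, with KF about 0.83 and n about 2.5. Those last two could occasionally swap, but we will recover the right model and constants.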